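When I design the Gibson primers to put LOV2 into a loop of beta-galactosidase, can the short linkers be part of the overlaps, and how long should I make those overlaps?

Yes, the linkers can be part of the overlaps, provided that both fragments end with the same sequence at each junction. I'd use overlaps of 25 to 30 bp, with a melting temperature of at least 50 °C.

The simplest design is to open the plasmid at the loop by PCR with untailed primers. Each LOV2 primer then carries, from its 5′ end, about 25 bases matching the lacZ flank, the linker codons, and 18 to 25 bases annealing to LOV2. This leaves the linkers just outside the overlaps, so one backbone serves every linker variant. If the primers exceed about 60 bases, put the linker on both fragments and count it towards the overlap. Use different codons for the two linkers, since similar GC-rich ends can misassemble.

Calculate the PCR annealing temperature from the template-binding portions only, and check the reading frame across both junctions before ordering. Treat the products with DpnI, clean them up, and assemble 50 to 100 ng of backbone with a two- to threefold molar excess of insert at 50 °C for 30 to 60 minutes.

Screen by colony PCR and sequencing rather than X-gal colour, since a correct insertion may be blue or white. For activity assays, use a strain with lacZ fully deleted, because the fragment in common blue-white strains could complement your fusion.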